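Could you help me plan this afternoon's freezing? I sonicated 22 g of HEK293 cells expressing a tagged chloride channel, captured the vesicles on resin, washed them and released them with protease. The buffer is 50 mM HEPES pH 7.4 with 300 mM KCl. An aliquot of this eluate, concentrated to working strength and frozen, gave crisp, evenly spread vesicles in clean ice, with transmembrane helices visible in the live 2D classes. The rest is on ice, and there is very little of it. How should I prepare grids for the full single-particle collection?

Concentrate the remainder and freeze it directly, just as you did the aliquot.

Affinity-captured vesicles can show weak contrast and poor distribution despite thorough washing, probably because protease, other proteins and small fragments accompany them. For an untested or murky eluate, I would run a size-exclusion column and freeze the void peak. You have already imaged this very eluate at working concentration, however, and it gives clean ice, a good spread and classes with helices. The problem that the column addresses is absent, so there is no reason to risk scarce sample on it.

1. Keep the sample at 4 °C in its present buffer, so that it stays comparable to what you screened.
2. Cool the ethane and bring the plunger to 4 °C and 100% humidity before you begin, so that the concentrate does not have to wait.
3. Concentrate in a 100 kDa regenerated-cellulose filter, finishing in a 0.5 ml unit. A full preparation usually ends at about 30 µl, but give priority to matching the concentration factor of your aliquot. Hold it on ice and proceed at once.
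4. Glow-discharge the same type of grid that you screened. R1.2/1.3 holey carbon treated at 15 mA for 30 seconds is a reasonable default. Use ultrathin continuous carbon if your successful grid had it.
5. Apply 2.5 µl and wait 5 seconds. One application can be enough.
6. Blot for the time that worked before and plunge into liquid ethane. Make a few spares across 2–5 seconds, since ice thickness varies between grids.
7. Store the grids under liquid nitrogen, screen them briefly, and collect from those that best match your test grid.

This decision rests on the images of this batch. If you change the construct, cells or purification, examine the micrographs again before assuming that direct freezing will work equally well.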